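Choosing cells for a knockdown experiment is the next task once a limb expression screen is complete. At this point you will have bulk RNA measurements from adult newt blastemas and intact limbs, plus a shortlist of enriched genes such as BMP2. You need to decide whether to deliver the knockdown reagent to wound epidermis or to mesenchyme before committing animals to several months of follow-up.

1. Screen the shortlist against whole blood before choosing either tissue. Nucleated newt erythrocytes express BMP2, TGFβ1 and metalloproteases and become concentrated in blastema vessels. A knockdown aimed at resident cells could miss the source and give a misleading negative result.

2. Purify erythrocytes when blood is positive, because leukocytes could also be responsible. Rinse cells on a 15 µm mesh and centrifuge the retained fraction through 30% Ficoll for 20 minutes at 100 g. Examine its purity by microscopy.

3. Assay that fraction with and without reverse transcriptase, since its genomic DNA can mimic expression.

4. Map the RNA by in situ hybridization at the stage you screened. This step matters most because expression in blood does not establish the source within a limb. Mark vessel walls and red cells, and include autofluorescence controls.

5. Target the population that your sections support. Experience varies across labs, so confirm any erythrocyte contribution yourself.

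6. Keep erythrocyte genes on the shortlist, but rethink delivery. They may be functional, although no requirement for regeneration has been shown.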